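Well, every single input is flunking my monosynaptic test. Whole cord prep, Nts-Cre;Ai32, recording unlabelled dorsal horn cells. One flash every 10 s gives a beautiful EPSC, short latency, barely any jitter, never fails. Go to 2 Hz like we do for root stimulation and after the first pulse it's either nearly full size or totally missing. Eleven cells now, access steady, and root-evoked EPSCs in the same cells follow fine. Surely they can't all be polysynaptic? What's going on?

They're probably monosynaptic, and the light is failing to fire the presynaptic cells or axons at 2 Hz. In whole cord under modest light, Nts-Cre;Ai32 cells follow 0.1 Hz but often drop spikes at 2 Hz, which would give your all-or-none pattern. The root criterion assumes every stimulus triggers a spike, so it can reject real direct inputs here. Some other dorsal horn interneurons follow 10 Hz in slices under different illumination. Whether cell type, light or preparation makes the difference is unknown, so measure the limit in your own setup.

1. Check this by recording cell-attached from a YFP cell during the same train. Dropped spikes would support it. If the soma follows perfectly, failure in the axon or at a relay is still possible.

2. Raise the intensity, try pulses of 1 to 5 ms, and compare 0.1, 0.5, 1 and 2 Hz, resting 20 to 30 seconds between trains so ChR2 recovers from desensitization. More light may not fix it, so map only at a rate the YFP cells reliably follow. Light penetrates whole cord poorly, so favor superficial cells.

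3. Test directness with 0.5 to 1 µM TTX, then add 100 to 500 µM 4-AP, using 5 to 10 ms flashes if needed. A response that disappears and returns is strong evidence of direct input, though failed rescue is inconclusive. Finish your root stimulation first, and allow extra wash-in time for whole cord.

For the existing eleven, report putative monosynaptic inputs based on latency, jitter and reliability at 0.1 Hz, then validate those criteria with TTX and 4-AP in a few new cells.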